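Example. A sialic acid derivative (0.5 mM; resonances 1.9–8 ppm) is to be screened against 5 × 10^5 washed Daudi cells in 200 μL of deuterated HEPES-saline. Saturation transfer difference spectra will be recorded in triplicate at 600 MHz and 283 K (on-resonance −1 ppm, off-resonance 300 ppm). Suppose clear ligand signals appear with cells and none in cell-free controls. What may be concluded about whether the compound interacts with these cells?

A difference signal requires saturation to reach the ligand, so the question is whether anything besides binding could deliver it. Irradiation at −1 ppm is about 1,740 Hz from the nearest ligand resonance, which is ample for a normal selective pulse, and 300 ppm is a safely remote reference. The empty cell-free spectra confirm that direct irradiation, ligand aggregation in buffer and contact with the tube contribute little.

Adding cells might seem enough to saturate any dissolved molecule. Efficient transfer, however, needs protons to stay within a few ångströms of a slowly tumbling, saturated structure, and passing collisions are too brief. The cells occupy very roughly 0.1 to 0.3% of the sample, so they barely alter bulk viscosity or confine the ligand. Cooling to 283 K slows tumbling somewhat but does not make a free small molecule behave like a bound one. Relay through water should likewise be weak for nonexchangeable protons, particularly in heavy water. These routes are unlikely to produce clear signals.

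The preparation could also supply other binding partners or resonances. Washing removes most serum protein, while cold, buffered saline should limit lysis over an ordinary acquisition. Deuterated HEPES adds little proton background. Cellular signals are mostly broad and can be distinguished from the ligand's resolved pattern, with a cells-only spectrum settling any overlap near the acetyl region.

The supported conclusion is that the compound binds reversibly to something on or in the Daudi cells, exchanging quickly enough to carry saturation into the free pool. The experiment does not identify the partner or establish specificity or affinity. CD22 is a plausible candidate for a sialic acid derivative, but assigning it would require competition, antibody blockade or CD22-negative cells.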